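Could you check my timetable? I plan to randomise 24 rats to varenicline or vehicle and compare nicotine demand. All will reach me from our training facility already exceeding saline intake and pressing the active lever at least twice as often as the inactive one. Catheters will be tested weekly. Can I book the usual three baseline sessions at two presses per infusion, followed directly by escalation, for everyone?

Blocked catheters are the obvious concern, but your weekly tests cover that.

What caught my eye was one short timetable for all, because a fixed deadline can make slow responders look incapable. Mouse granulocyte-monocyte progenitors seem poor sources of dendritic cells at one week, yet peak after two. In nicotine work, rats with substantial intake sometimes discriminate between levers only during escalation, so dropping them earlier can inflate a group difference.

That error needs animals that have yet to show the response, and you will have none. Every rat discriminates before it is randomised. Book the three baseline sessions, escalate both groups together, and analyse demand as usual. Your timetable needs no allowance for late acquirers.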